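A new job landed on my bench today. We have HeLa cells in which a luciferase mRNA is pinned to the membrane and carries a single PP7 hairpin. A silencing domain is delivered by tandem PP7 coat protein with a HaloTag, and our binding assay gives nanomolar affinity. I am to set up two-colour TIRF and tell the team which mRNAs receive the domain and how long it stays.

I should expect visits of a few seconds, with the hairpin repeatedly refilled, whatever the affinity suggests. Slow frames would merge separate molecules into one long stay. I will therefore measure our fusion's dwell with sparse label, frames about 0.3 s apart and minimal gap bridging. A vanishing spot probably means dissociation, which I will check by varying laser power and weakening the hairpin. In separate, well-labelled movies, taken every 2 s for 5 min, one colocalisation of at least 8 s will count as recruitment. That cutoff must never filter my dwell data.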